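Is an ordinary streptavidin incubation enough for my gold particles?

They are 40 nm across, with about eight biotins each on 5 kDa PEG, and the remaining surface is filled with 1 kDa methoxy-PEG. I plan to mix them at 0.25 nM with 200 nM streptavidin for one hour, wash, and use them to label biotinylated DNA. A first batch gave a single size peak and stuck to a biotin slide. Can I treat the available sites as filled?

Loading on a PEG-coated particle depends on how easily protein can reach the ligand. When a few biotins sit in a dense brush as long as their own tethers, they are largely buried. Association can drop to about 10²–10³ M⁻¹s⁻¹, and even a hundredfold excess can leave most particles empty.

Your biotins are on 5 kDa chains above a 1 kDa background, so they already stand well clear. Yes, it is reasonable to treat the available sites as filled, and you can follow your plan.

1. Confirm the amounts. Eight biotins on each of 0.25 nM particles make 2 nM sites. Streptavidin at 200 nM is in hundredfold excess and will hardly be depleted.

2. Add the particles slowly to the stirred protein. Each particle then meets plenty of free streptavidin, which discourages one protein from bridging two particles.

3. Incubate for the hour. Occupancy is approximately 1 − exp(−kCt), so reaching 95% at this concentration requires k of only about 4 × 10³ M⁻¹s⁻¹. That is over a thousand times below the solution value of roughly 10⁷, a comfortable margin for exposed biotin.

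4. Pellet and resuspend the particles several times. Leftover streptavidin would compete for your biotinylated DNA, so wash thoroughly.

5. Measure the recovered particle concentration by absorbance and check the size distribution for aggregates.

6. Repeat your slide test as routine quality control, alongside an aliquot blocked with free biotin. The blocked particles should show little sticking. Then go on to label the DNA.

In your methods, describe the loading as nominally up to eight streptavidins per particle. Eight is an average biotin count, individual particles vary, and one streptavidin can occupy more than one tether. Nothing you describe calls for a new coating, micromolar protein or a longer incubation.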